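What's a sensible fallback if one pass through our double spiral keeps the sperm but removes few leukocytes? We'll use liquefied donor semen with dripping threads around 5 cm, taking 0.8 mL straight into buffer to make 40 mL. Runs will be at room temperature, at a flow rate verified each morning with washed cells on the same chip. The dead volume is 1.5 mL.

Most people would blame a faulty chip or pump, but your morning check covers both.

That check uses cells in clean liquid, however, while the real sample brings its own thick surroundings along. Adding buffer lowers the average viscosity without necessarily dispersing gel, and a channel that concentrates cells may concentrate gel too, displacing whatever normally travels there.

Your 5 cm thread marks highly viscous semen. Its gel-like material probably collects at the inner wall and pushes large cells toward the sperm outlet. Sperm stay in place, so you could have excellent recovery, hardly any purification, and an apparent reason to abandon a usable chip.

Even at 50-fold dilution, roughly 85% of leukocyte-sized particles can follow the sperm on the first pass. The first one or two passes mainly condition the fluid, and later ones purify it. So keep the flow rate, discard the inner output, and recirculate the outer, starting with four passes in all. Your 40 mL will fall to about 2.5 mL, which clears the dead volume. In a test run, add fluorescent 10-µm beads, count beads and sperm after every pass, and image the beads to confirm their return to the inner wall. Verify with real leukocytes, and if focusing never recovers, dilute further or prewash.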